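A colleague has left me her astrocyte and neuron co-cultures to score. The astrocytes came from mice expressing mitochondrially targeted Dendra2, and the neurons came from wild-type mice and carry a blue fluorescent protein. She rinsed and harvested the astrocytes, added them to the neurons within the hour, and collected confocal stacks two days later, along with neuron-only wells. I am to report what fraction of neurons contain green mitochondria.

Donors stained with MitoTracker go on leaking dye after rinsing, which mimics transfer unless they first spend about a day in dye-free medium. These astrocytes, though, carry a genetically encoded mitochondrial protein, so there was no free dye to lose. Mixing within the hour was fine, and I can score the images as they are. I will set the green threshold from the neuron-only wells, check through each stack that the puncta lie inside the neuron, and divide the positive neurons by the total examined.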